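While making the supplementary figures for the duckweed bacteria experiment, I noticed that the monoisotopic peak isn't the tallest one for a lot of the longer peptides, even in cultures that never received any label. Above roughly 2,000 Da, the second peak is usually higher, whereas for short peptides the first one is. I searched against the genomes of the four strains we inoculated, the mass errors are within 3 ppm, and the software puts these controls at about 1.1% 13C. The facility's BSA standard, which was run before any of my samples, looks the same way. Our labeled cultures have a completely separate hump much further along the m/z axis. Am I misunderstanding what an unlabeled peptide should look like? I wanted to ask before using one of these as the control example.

Your controls look exactly as unlabeled peptides should. About 1.1% of natural carbon is 13C, so the more carbons a peptide has, the likelier it is to contain one heavy atom. The second peak's height relative to the first is roughly the carbon count times 0.011, plus a little from other elements, so it takes over at around 1,800 to 1,900 Da. Your BSA shows the same thing, and the separate hump in the labeled cultures is the real incorporation.

Go ahead and use one as the control, ideally beside the same peptide and charge state from a labeled culture, on the same m/z axis. Mark the monoisotopic peak and note in the legend that natural 13C makes the second peak taller in longer peptides.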